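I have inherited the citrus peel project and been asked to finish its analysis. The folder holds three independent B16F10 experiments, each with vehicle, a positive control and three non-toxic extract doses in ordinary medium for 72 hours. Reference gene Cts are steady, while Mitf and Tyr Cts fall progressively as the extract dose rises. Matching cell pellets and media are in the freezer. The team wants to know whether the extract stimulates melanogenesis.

My first question is whether extract against vehicle is a fair comparison. It can fail in this cell line because there are no keratinocytes supplying αMSH, and a substance that only boosts their signal may leave the genes flat even while the positive control responds. Had I been handed flat results, I would repeat the treatment with an αMSH dose that is silent by itself, about 0.2 nM, before rejecting anything.

But these target Cts fall with extract alone, which means expression is already rising. There is no negative to explain, and a direct inducer needs no priming. I can use the design as it stands.

I will calculate 2^(−ΔΔCt) against vehicle and do the statistics on ΔCt. Then I will assay L-DOPA oxidation at 475 nm and melanin in pellets and media at 405 nm, subtracting matched medium and extract blanks and correcting for protein. If those rise too, I will report stimulation in B16F10 cells, leaving efficacy in human skin as an open question.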